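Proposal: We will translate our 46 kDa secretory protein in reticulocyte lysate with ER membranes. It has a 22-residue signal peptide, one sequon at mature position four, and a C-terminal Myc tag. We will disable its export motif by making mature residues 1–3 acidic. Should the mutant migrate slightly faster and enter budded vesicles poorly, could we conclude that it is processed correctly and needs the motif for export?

Review: The argument rests on one alteration made at the very edge of another functional element. Such changes often damage both, and the intended target takes all the blame. A polymerase loop, for instance, can seem indispensable merely because its deletion includes a DNA-contacting hinge residue. Your boundary element is the sequon. If its glycan assists export and goes missing, you would overrate the motif.

Acidic residues in these positions can prevent glycosylation of an intact sequon without disturbing cleavage, giving a band 2–3 kDa below wild type. Experience elsewhere is mixed, so please test this. Prepare N4Q, N4Q with your substitution, and N4Q with cleavage blocked, and compare protease-protected bands on a long gel. Comigration of your mutant with the first two indicates cleavage without glycosylation, which Endo H should confirm by shifting wild type alone. If so, establish that N4Q is still exported, then measure the motif's contribution in that background.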